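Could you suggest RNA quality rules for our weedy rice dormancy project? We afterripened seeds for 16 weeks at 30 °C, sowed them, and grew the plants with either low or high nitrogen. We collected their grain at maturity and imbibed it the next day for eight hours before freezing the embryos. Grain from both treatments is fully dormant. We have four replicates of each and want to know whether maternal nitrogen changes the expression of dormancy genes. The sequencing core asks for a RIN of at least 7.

Your RNA comes from embryos that formed on the mother plants and were sampled, still dormant, a day after harvest. That history determines what quality to expect.

Seeds that have themselves spent months in warm, dry storage can give RINs about two units below dormant seeds, even after imbibition. RNA quality is then confounded with dormancy status, and a routine cutoff can exclude a whole treatment. In your experiment, only the parental seeds were stored. Neither sampled group has been afterripened or is moving toward germination, so the ordinary rules apply.

1. Pilot the extraction on spare embryos, expecting similar quality from both nitrogen treatments.
2. Balance the treatments across extraction and library batches.
3. Keep the core's cutoff of 7 and use its standard library method throughout.
4. If a sample fails, check for thawing, RNase contamination or starch carryover, and extract again.
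5. Inspect sample clustering, then test the nitrogen effect with your usual differential expression model.

You have no reason to negotiate a lower threshold or add another incubation.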